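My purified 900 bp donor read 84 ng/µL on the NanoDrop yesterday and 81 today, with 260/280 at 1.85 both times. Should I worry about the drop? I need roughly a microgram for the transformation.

No, a difference of 3 ng/µL is normal NanoDrop variation, and 1.85 is a good ratio for DNA.

- Use 12.5 µL, which gives about 1 µg on either reading.
- If you're using the standard 360 µL yeast lithium acetate/PEG mix, that fits easily in the 34 µL allowed for DNA and water.

Flick and spin the tube before pipetting, and store what's left at −20 °C.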